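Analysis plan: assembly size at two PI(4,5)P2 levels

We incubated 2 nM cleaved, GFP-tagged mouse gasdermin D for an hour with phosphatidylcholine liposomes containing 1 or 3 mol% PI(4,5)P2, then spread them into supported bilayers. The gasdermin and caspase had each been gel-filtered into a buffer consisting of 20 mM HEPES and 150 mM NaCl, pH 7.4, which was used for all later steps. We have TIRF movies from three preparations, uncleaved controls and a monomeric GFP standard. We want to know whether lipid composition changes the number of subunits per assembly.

We will use standard brightness analysis. That approach can mislead when nanomolar gasdermin D meets membranes in about 1 mM DTT, TCEP or 2-mercaptoethanol, because much of the protein may fail to stay bound and never be counted. Laboratories differ on this effect, so anyone using those additives should check matched samples with and without them. Here, both proteins were exchanged into plain buffered saline and stayed in it. There is no reductant source, and the movies can be analyzed as collected.

1. We will subtract the camera offset, correct uneven illumination and detect spots with one threshold for all conditions. Bilayer defects and overlapping spots will be excluded with the sample labels hidden.

2. We will report spots per square micrometer, multiplied by any dilution made after incubation. The uncleaved controls will provide the background level.

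3. We will measure each spot in the earliest frames, before appreciable bleaching, and subtract its local background.

4. We will obtain the unit brightness, m, from the GFP standard at identical settings. Each sample's histogram will be fitted with Gaussians centered at m, 2m, 3m and higher multiples. Their relative areas give the fractions of spots with each number of visible tags.

5. We will convert visible tags to subunits with a binomial correction based on the fraction of GFP that fluoresces. Otherwise, some trimers would be scored as dimers or monomers.

6. We will compare the two lipid compositions within each preparation and report the mean difference in size with its uncertainty. The preparation is the unit of replication, since spots on one coverslip share their handling.

Density and size will appear as separate outcomes. A consistent shift in the corrected size distribution will be read as an effect of lipid composition on the bound assemblies.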